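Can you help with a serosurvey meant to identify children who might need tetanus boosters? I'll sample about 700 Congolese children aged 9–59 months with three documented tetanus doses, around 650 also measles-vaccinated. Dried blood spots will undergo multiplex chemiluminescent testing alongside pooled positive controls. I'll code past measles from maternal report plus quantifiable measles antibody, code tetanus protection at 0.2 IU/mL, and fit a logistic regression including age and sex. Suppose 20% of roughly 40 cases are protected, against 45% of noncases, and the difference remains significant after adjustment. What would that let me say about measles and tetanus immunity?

You could say that, among children with three documented tetanus doses, a history of measles is associated with lower odds of protective tetanus antibody. Your figures give a crude odds ratio of about 0.3, with a rough 95% interval of 0.14 to 0.7. That fits measles eroding existing immunity, although a single survey cannot show that antibody fell after infection.

Because most of these children were vaccinated against measles, the antibody requirement does little to confirm a mother's report, and some cases will have had other rashes. Those children should resemble noncases in tetanus protection, so including them pulls the groups together. If a quarter of your cases were mistaken and 45% of those were protected, protection among true cases would be only about 12%. To create the gap, mistaken reports would have to cluster strongly in children with low tetanus antibody, which mothers cannot observe.

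Children with reported measles are thus reasonable booster candidates, though 45% protection among the rest suggests a much wider need.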